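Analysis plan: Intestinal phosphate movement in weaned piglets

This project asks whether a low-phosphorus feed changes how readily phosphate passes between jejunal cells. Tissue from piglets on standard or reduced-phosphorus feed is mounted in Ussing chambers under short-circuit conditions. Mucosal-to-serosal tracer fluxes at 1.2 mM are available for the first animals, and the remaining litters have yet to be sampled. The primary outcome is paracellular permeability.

Permeability will be estimated from serosal-to-mucosal flux. Carriers may provide much of the absorptive flux even when saturated, so a diet that induces them could otherwise appear to loosen the junctions.

For each remaining piglet, neighboring sheets will receive 1.2 mM labeled phosphate on opposite sides, each facing a phosphate-free receiver at zero voltage. These will give absorptive flux, Jab, and reverse flux, Jba. We will compare diets on P ≈ Jba/C, where C is donor concentration, and separately on active flux, Jab − Jba, with piglet as the unit and litter as a block.

Absorptive flux will be described as predominantly passive only if the confidence interval for Jab/Jba falls within our chosen margin of 0.9 to 1.1. Animals lacking reverse measurements will contribute only apparent total permeability.

The rationale rests on limited mouse evidence, so we will also test symmetry in piglets at about nine times Vmax/P, approximating Vmax by the saturated active flux. Edge damage and transcellular secretion could bias P upward. We will not assign asymmetry to a particular transporter without inhibition.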